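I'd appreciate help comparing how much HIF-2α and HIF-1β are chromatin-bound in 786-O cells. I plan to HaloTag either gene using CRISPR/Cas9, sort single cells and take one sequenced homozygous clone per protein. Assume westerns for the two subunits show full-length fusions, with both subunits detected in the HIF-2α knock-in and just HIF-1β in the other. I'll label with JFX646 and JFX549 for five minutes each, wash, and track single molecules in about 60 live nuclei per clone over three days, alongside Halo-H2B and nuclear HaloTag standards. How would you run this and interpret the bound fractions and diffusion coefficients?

A single clone can be atypical, and your western says one of these is. Parental 786-O cells lack VHL and accumulate HIF-2α constitutively, so both clones should contain it. Your HIF-1β knock-in has no detectable HIF-2α, and because 786-O also lacks functional HIF-1α, its HIF-1β has lost its main DNA-binding partner.

I would expect that clone to show a lower bound fraction, and probably faster average diffusion, than HIF-1β in normal 786-O cells. A difference between the proteins would be confounded with partner loss, which neither more nuclei nor the standards can correct.

Repeat the blot beside parental cells. Once you have suitable lines, track sparse JFX646 at roughly 5 ms per frame, use JFX549 to outline nuclei, and interleave the lines daily. Correct for defocalisation, score diffusion below about 0.1 µm²/s as bound, benchmark against H2B and free Halo, and bootstrap by cell and day.

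Don't compare the present pair. First obtain HIF-1β knock-ins that retain parental HIF-2α levels, ideally using two or three clones per protein.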